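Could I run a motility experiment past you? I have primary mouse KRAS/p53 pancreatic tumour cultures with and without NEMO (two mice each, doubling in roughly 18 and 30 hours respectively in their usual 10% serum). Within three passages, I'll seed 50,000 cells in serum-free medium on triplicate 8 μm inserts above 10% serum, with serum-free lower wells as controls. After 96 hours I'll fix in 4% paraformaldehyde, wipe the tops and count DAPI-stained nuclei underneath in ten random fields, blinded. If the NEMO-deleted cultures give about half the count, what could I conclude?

The count beneath an insert reflects both how many cells crossed and how often they divided. Over 96 hours, doubling times of 18 and 30 hours allow about 5.3 and 3.2 doublings, or roughly 40-fold and 9-fold expansion. Growth alone could therefore give up to about a fourfold difference, and a twofold difference needs only about 45 hours at those rates.

Seeding without serum offers little protection. Cells that cross sit in serum-containing medium, and serum diffuses into the upper chamber, weakening the gradient and supporting division there too. An initial lag and later crowding would reduce the growth gap, but early arrivals still have days to multiply. The serum-free lower wells cannot correct for this, because they remove the growth stimulus along with the attractant.

Half the count would show that fewer NEMO-deleted cells accumulate underneath, but it would not establish a motility defect. The known growth difference could plausibly explain all of it. A better assay would run for about 12 to 16 hours, when the expected growth bias is only about 1.2- to 1.3-fold, with parallel wells measuring attachment and viable cell number. Division could also be blocked with a mitomycin C dose shown to arrest both genotypes without killing them, which matters because NEMO loss can sensitise cells to death. A deficit that persists under those conditions, ideally also in tracking of individual cells, would support reduced migration.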